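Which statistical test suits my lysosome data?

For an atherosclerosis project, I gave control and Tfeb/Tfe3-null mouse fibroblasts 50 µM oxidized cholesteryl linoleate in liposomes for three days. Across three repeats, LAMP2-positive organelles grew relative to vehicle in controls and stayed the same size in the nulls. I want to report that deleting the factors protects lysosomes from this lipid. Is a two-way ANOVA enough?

That ANOVA tests the deletion's total effect, but cannot distinguish resistant lysosomes from lysosomes that received nothing. Well-fed null fibroblasts can take in less from the medium, with weaker dextran labeling and no measurable cholesterol gain from liposomes. Not every lab finds reduced uptake, so see whether yours does.

The variable you are missing is load: washed-cell cholesterol per milligram of protein after treatment, minus the vehicle value. Measure it at early and late times across doses, taking the nulls above 50 µM as vehicle toxicity permits. Verify lysosomal delivery with labeled lipid, and add a short pulse of pH-insensitive fluorescent dextran. Scavenger receptor blots are no substitute.

Then repeat your three-day treatment at concentrations giving equal loads, retaining the 50 µM arm and measuring load again. Across the overlap, fit size = genotype + load + genotype × load. If the curves coincide, delivery probably explains the protection. If nulls respond less at equal load, a later role is supported, especially if the factors activate in controls. If you cannot achieve overlap, report that the question remains unanswered.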